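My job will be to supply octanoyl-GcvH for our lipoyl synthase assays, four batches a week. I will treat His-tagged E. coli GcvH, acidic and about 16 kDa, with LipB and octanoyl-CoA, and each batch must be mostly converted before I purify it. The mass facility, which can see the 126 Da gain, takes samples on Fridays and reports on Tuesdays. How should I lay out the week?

The whole timetable hangs on whether so slight an addition needs a specialist instrument. I would normally decide that from the percentage change in mass, but this is a small acidic protein. Those bind detergent badly and don't keep to the usual relation between size and mobility, so the percentage cannot tell me what a gel will show.

If I assumed that it would show nothing, every batch would wait until Tuesday, and a failed reaction would cost me a week.

For this particular protein there is a usable shift, although its cause is unknown: the octanoylated form runs below apo-GcvH on a standard 12% SDS gel. I can therefore make one batch daily from Monday to Thursday. At two hours I will quench an aliquot in SDS loading buffer and run it with apo and no-enzyme controls, plus an apo and product mixture to prove separation. Friday's submission will confirm identity. The decision to purify can be made the same afternoon, whenever most of the GcvH has moved into the lower band.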